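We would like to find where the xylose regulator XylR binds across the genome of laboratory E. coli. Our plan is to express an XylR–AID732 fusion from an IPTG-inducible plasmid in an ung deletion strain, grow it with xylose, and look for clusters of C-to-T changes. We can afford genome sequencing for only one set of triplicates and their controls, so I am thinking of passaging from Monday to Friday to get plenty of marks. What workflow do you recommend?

Since you can pay for only one round of genomes, the most useful thing you can do is find the best harvest time with cheap Sanger reads first. Assume one day of induction until those reads support more.

Although each mark is heritable, the share of a culture that carries it can shrink. This happens with plasmid-expressed LasR–AIDΔ in Pseudomonas aeruginosa that lacks uracil-DNA glycosylase: editing at target promoters is greatest after roughly 24 h of induction and is lower after continued passaging. Whether XylR in E. coli behaves that way is an open question, and the timing cannot be assumed for the more active AID732 either. Waiting until Friday might cost you three days and some of your signal.

First, make primers for two or three known XylR target regions, such as those upstream of xylA and xylF. Confirm that they show editing, because a true binding site can stay unmarked.

Second, induce three separately grown cultures in your xylose medium with antibiotic. Diluting fivefold into fresh medium with IPTG every 12 h is a reasonable starting routine, though you should not count on it to protect the signal. Grow your controls alongside.

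Third, take samples 12, 24, 36 and 48 h after induction. Each time, freeze enough cells for a genomic library.

Fourth, amplify the test regions from the mixed population in each sample and send the products for Sanger sequencing. Compare the proportion of edited base at the same positions over time.

Fifth, read the curves. With a steady rise or a plateau, take the earliest sample that reaches the highest level, even if it comes after 24 h. With a fall larger than the spread among your three cultures, take the sample at the top.

Finally, go back to the freezer and spend your sequencing budget on the triplicates and controls from that one time.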